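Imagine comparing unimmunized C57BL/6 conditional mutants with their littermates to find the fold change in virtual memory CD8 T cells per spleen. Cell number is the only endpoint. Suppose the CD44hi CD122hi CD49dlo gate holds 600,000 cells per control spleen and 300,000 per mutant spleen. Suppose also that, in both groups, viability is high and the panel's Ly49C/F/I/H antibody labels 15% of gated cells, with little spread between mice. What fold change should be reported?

The usual calculation divides the mutant gate count by the control gate count. Its weakness is that the gate sums Ly49+ and Ly49− cells, which can respond differently to genotype or age, so the ratio of sums need not describe either one. Results on this differ between labs, which is a reason to check using the shares measured in your own animals. The condition for trusting the ratio follows from how the counts arise.

First, the cytometer gives the proportion of live splenocytes that fall in the gate. Multiplying by the number of live cells in the spleen gives the gate count, N.

Second, every gated cell is scored as either Ly49+ or Ly49−. If the positive share is f, the spleen contains N × f positive cells and N × (1 − f) negative cells.

Third, write m for mutant and c for control. The ordinary fold change is R = Nm/Nc. For Ly49− cells it becomes R × (1 − fm)/(1 − fc), and for Ly49+ cells it becomes R × fm/fc.

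Fourth, look at the factors that multiply R. They depart from one only when the shares differ between groups. That happens when a deletion depletes one fraction selectively or drives the two in opposite directions.

Fifth, insert the values for this case. The share is 0.15 in both groups, so the factors are 0.85/0.85 and 0.15/0.15, and each equals one. Ly49− cells would go from 510,000 to 255,000, and Ly49+ cells from 90,000 to 45,000. The comparison is identical with or without the Ly49+ cells.

Finally, no cells are going on to sequencing or a functional assay, where a sizable Ly49+ fraction would need separating even at equal shares. Use the standard gate, divide 300,000 by 600,000, and report a fold change of 0.5.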